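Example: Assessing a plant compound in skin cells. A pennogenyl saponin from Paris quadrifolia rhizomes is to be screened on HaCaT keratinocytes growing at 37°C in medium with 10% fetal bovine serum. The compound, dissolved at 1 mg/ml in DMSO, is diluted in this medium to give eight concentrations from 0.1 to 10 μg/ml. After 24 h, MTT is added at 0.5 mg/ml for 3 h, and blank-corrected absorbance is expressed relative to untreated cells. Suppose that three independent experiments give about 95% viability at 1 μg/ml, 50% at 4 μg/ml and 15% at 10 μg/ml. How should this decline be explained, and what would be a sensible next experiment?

The decline is best explained by dose-dependent toxicity of the saponin, with an IC50 of about 4 μg/ml at 24 h. A sensible next experiment is to measure LDH release or propidium iodide uptake at 2, 4 and 8 μg/ml, at about 1, 4 and 24 h, with annexin V staining and matched solvent controls.

Because the reference cells were untreated, it is worth checking how much DMSO came with each dose. It is 0.1% at 1 μg/ml, 0.4% at 4 μg/ml and 1% at 10 μg/ml. HaCaT cells generally tolerate 0.4% for a day with little effect, and 1% might cost very roughly a tenth of the signal. That cannot explain an 85% loss, and it would barely move the midpoint.

Steroidal saponins can bind membrane cholesterol and permeabilise cells, and can also trigger apoptosis, but MTT reports only the total metabolic activity remaining. Leakage within the first hour or so would point to direct membrane damage, whereas later annexin V binding to cells that still exclude dye would favour apoptosis.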